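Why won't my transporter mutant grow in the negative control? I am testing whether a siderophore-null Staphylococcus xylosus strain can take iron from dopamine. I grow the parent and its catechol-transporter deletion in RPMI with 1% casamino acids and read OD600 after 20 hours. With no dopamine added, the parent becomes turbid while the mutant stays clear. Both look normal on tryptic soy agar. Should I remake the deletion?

Best answer: Check the medium first. Casamino acids can contain catechol-like compounds that deliver iron through the transporter you deleted, so your control may already hold a carrier only the parent can use. How many suppliers' products do this is unknown.

Grow washed cells of both strains with and without casamino acids, each with and without 20 µM FeCl₃, omitting dopamine. If the supplement favors the parent and iron closes the gap, suspect a hidden carrier and confirm by complementation. Then test dopamine in plain RPMI, or validate purified amino acids as a replacement.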